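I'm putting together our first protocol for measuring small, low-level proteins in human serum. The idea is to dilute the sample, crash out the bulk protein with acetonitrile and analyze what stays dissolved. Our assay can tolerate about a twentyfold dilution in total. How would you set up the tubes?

Dilute with water: use 10 µL serum, 70 µL water and 120 µL acetonitrile. After an hour at 20 °C, spin at 12,000 × g for 10 minutes. Most bulk protein pellets, while small markers largely stay dissolved. Habitual diluents such as PBS or 50 mM phosphate at pH 7.5 make those markers precipitate at lower solvent percentages, spoiling the separation. Using serum spiked with intact targets, confirm each one's recovery and albumin removal. Stay with water unless another diluent performs equally well beside it.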